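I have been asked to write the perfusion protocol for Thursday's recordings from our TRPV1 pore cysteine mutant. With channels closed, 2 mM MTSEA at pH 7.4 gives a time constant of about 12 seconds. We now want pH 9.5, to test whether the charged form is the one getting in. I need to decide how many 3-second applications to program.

I should start with 32 to 40 applications and add a 0.1 mM series at both pH values. That assumes a provisional twofold slowing to 24 seconds, with exposure lasting four to five time constants. I will keep going if there is no plateau.

Proportional scaling would predict 120 seconds, because the charged fraction falls tenfold. But 2 mM may be near saturation, with the pace apparently set by a conformational change. For the same reason, I should not count on extra thiolate to speed things up.

The twofold guess rests on thin evidence, so the dilute runs matter most, although they will need longer. Using measured pH, I will calculate the charged fraction, 1/(1 + 10^(pH − 8.5)), and fit τ = τmin + τmin × K/C separately for charged and neutral concentrations. The free intercept gives the floor, and slope over intercept gives the half-saturating concentration K. The better candidate should put every condition in order along one rising line.

I will interleave blank sweeps for rundown, read currents after washout and keep scavenging cysteine in the pipette.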